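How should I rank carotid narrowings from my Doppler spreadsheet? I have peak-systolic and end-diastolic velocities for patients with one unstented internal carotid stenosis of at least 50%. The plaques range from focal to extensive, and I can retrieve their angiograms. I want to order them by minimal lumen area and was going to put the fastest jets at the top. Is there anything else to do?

Measure lesion length first. From about 7 mm upward, longer stenoses tend to show higher velocities at the same area, although viscous resistance would suggest the reverse. Your sort would make long lesions look too tight.

On a diastolic frame, measure the entire narrowing in the view where it looks longest. With that length L in mm and the highest velocities in m/s, calculate area in mm² twice:

A = 0.31 × L/(PSV − 2.02)

A = 0.12 × L/(EDV − 0.63)

For example, a 9 mm lesion with a PSV of 2.6 gives about 5 mm², while a 22 mm lesion at 3.0 gives about 7 mm².

Recheck your measurements if the two formulas disagree markedly. Both need velocities comfortably above the subtracted constants. Reject areas larger than the normal distal lumen, flag lesions under 7 mm, and set aside near-occlusions and heavily calcified plaques.

These rough estimates should never decide treatment alone. Results differ between labs, so check against intravascular ultrasound or angiographic densitometry that they outperform velocity alone.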